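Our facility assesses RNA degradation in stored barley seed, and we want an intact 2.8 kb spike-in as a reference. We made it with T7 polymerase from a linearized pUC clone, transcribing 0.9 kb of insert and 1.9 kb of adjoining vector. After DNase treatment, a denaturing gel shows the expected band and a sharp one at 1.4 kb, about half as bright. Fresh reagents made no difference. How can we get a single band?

Rebuild the template so that all 2.8 kb comes from DNA without a plasmid replication origin. Amplify a suitable region with a T7 promoter on the forward primer, or enlarge your insert until you can cut at 2.8 kb before reaching the origin. Make sure only one T7 promoter is present.

The pUC origin can terminate T7 transcription, and neither cleaner reagents nor better digestion removes a stop encoded in the template. Check whether position 1.4 kb falls within the origin on your map. The precise stop is unknown, so to confirm it, move the template's end farther downstream. The short band should stay put, whereas inserting DNA ahead of the stop should lengthen it.

Your gel understates the problem because staining follows mass. Divide intensity by length to get S = 0.5/1.4 for the short RNA and F = 1/2.8 for the full one. The terminated fraction, S/(S + F), is about half.

Screen the replacement for new stops with a small DNase-treated reaction on a denaturing gel. Meanwhile, gel-purified 2.8 kb RNA will serve.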